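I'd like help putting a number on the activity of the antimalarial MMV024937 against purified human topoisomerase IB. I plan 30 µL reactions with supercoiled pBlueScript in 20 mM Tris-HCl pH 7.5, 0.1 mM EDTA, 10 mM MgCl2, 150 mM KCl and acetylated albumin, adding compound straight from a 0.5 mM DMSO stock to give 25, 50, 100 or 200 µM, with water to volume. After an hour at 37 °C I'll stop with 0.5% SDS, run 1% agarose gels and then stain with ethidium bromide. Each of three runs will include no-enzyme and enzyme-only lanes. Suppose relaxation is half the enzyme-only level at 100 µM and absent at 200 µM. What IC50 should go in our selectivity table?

I'll start with what goes into each tube. Reaching 25, 50, 100 and 200 µM in 30 µL from a 0.5 mM stock takes 1.5, 3, 6 and 12 µL. That makes the reactions 5, 10, 20 and 40% DMSO, while the enzyme-only lane contains none. Solvent rises in step with compound, so normalising to that lane cannot cancel its effect.

Could that effect be large enough to matter? At around 1% I would expect little trouble, but the apparent midpoint falls at 20% and complete inhibition at 40%. Those levels can substantially alter protein stability, DNA structure and enzyme binding to DNA. I think solvent alone could plausibly produce the whole pattern, especially the loss of activity at the top dose. The compound may contribute, but these lanes cannot tell me how much, and three runs would simply repeat the confounding.

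I would therefore enter no IC50 from this design, and mark it "not determined, solvent-confounded". The apparent 100 µM cannot be assigned to the compound. If solubility allows, I would make a 20 mM stock and use intermediate dilutions to keep DMSO at 1% in every tube, including controls, checking for precipitation. I would also run DMSO alone at 5, 10, 20 and 40%, and choose an enzyme amount that leaves control relaxation just short of complete. Then I would fit against the matched vehicle, reporting greater than 200 µM, or the highest soluble concentration, if inhibition never reaches half.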